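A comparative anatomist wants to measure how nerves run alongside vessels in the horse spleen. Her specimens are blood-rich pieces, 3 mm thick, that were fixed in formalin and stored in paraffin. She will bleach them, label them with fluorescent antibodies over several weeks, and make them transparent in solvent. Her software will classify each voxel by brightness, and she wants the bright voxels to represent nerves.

Write a voxel's brightness as I = S + P, where S is specific signal and P is pigment fluorescence that survives bleaching. We need to shrink P while keeping S.

Copper leaves a fraction p of the pigment fluorescence. Used after staining, as on thin sections, it also leaves only a fraction s of the signal, giving I = sS + pP. Contrast changes by s/p, so improvement is not assured, and faint nerves may disappear.

Copper probably acts on bound fluorophores, although this is unproven. If it is applied and washed out before they arrive, we instead expect roughly I = S + pP. Since pigment suppression persists through weeks of labeling and clearing, copper belongs first.

Accordingly, incubate the bleached, washed spleen in 10 mM copper sulfate in 50 mM ammonium acetate (pH 5) for three hours without light. Before immunolabeling, wash with PBS for one hour, another hour, and a night.

The evidence is qualitative, comes from human tissue, and is inconsistent across labs. Test pretreated and untreated spleen under identical imaging, estimating background from no-primary pieces and S by subtraction.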